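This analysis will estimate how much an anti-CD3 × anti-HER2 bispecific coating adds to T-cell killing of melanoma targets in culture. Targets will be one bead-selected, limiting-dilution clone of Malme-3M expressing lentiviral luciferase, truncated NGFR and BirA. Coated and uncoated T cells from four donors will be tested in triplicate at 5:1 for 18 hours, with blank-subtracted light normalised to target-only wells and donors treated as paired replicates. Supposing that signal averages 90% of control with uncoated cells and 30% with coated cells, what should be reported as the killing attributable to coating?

I'll start with where the light comes from. The lentiviral insert makes luciferase in the melanoma cells, and the T cells make none. Assuming the usual firefly enzyme, light also requires ATP. When a target dies, its ATP collapses and the released enzyme is diluted and loses activity in warm medium, so dead cells should contribute little by 18 hours. A living cell that detaches still counts, provided nobody aspirates it before reading. NGFR and BirA offer no obvious route for making or consuming light.

Could light disappear without death? Activated T cells release cytokines that can slow growth, leaving fewer cells than in the target-only wells. But even if controls doubled in 18 hours, which would be fast for this line, complete arrest would leave about 50% of the signal. A more realistic rough estimate is 70–80%. Arrest could contribute, but it cannot produce a fall to 30%, and lysis is the expected result of bridging CD3 to HER2.

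I also wonder whether transduction and cloning have changed growth or surface HER2. A single clone could differ from its parent, and a severalfold HER2 shift might alter its sensitivity. However, every well contains the same clone, so that cannot create the difference between coated and uncoated T cells. It would matter only for claiming the same effect size in parental cells or melanoma generally.

Finally, I follow the light into the calculation. Blank subtraction removes background, normalisation accounts for the targets' own growth and death, and the uncoated arm accounts for each donor's baseline killing.

I would report that coating adds 60 percentage points of killing, from 10% to 70%, measured as loss of viable-target luminescence in this clone at 5:1 over 18 hours. I would average the triplicates and give a confidence interval from the four paired donor differences. The same result can be expressed as a 67% reduction in surviving signal relative to uncoated cells, if labelled that way.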